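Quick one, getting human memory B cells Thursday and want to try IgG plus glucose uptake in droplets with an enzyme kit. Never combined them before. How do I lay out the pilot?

I'd test the two assays separately on Thursday, because both have a catch. Resting memory cells secrete essentially no IgG, and most enzyme kits won't report uptake in live droplets. Deoxyglucose kits generally need lysis, while glucose oxidase kits consume the glucose you're measuring.

1. Check the kit's chemistry today. A 50 pL droplet at 5 mM holds 250 fmol of glucose, so a resting cell barely dents it. If glycolysis is your question, I'd switch to lactate, which rises from a low background.
2. Before Thursday, run cell-free droplets with zero, middle and high IgG, crossed with analyte standards, with and without the kit. Watch for an hour, since peroxide and peroxidase can destroy the detection dye.
3. On Thursday, keep some cells as a resting control and stimulate the rest with 1 µg/mL R848 and 10 ng/mL IL-2 for about five days. Use an IgG-secreting line to test the setup meanwhile.
4. With the stimulated cells, compare IgG alone, kit alone and both. Wash just before loading, aim for 0.2 to 0.3 cells per droplet, and image every ten minutes for an hour at 37°C. Track whole-droplet detection dye intensity too, since bead ratios can hide fading. Mouse B cells plus a lactate kit can destroy Alexa Fluor 647 even when cell-free droplets are stable, though your combination may be fine.

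Go ahead if the kit leaves viability, dye intensity and IgG rates intact and cells stand out from empty droplets. If you need uptake specifically, run a luminescent deoxyglucose plate assay alongside ELISpot.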